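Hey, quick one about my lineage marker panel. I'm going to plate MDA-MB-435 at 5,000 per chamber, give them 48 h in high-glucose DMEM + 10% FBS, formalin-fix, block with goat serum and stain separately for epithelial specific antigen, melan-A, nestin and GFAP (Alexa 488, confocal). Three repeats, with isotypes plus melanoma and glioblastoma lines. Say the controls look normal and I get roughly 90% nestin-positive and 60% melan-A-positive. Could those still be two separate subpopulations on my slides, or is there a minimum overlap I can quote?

I start by making the two groups as separate as possible. Only 10% of cells lack nestin, so at most 10 of the 60 melan-A percentage points can fit there.

Because the stains are in different chambers, I need both percentages to describe the same population. The cells come from one suspension and share the same growth and fixation. Some will wash off, but the losses would have to be large and differ by stain to erase the overlap, which is implausible. Both antigens are intracellular, so poor antibody access could leave positives uncounted, but that would make the minimum conservative. At counting, false positives would have to total 50 percentage points, which doesn't fit normal controls.

I also wonder whether culture in serum induces these markers. That could matter for extrapolating to tumours, but it cannot change the overlap on your slides.

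So they can't be two separate subpopulations. You can quote a minimum overlap of roughly 50% of all cells (90 + 60 − 100), with a maximum of 60%. At least five in six melan-A-positive cells should therefore carry nestin. I'd describe this as inferred from parallel single stains under these culture conditions.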